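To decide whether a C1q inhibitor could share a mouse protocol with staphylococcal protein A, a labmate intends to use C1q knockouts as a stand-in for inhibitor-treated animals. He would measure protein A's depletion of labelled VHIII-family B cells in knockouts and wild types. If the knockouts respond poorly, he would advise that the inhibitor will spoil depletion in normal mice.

Using a knockout to predict inhibition is routine, but it ignores the IgG that protein A depends on. C1q-deficient mice regain full depletion when given human polyclonal IgG, so their weakness need not predict the inhibitor's effect.

He should compare serum IgG quantity, subclasses and protein A binding. If these differ, he should retest with both genotypes given 1 mg of human polyclonal IgG intraperitoneally a day before cell transfer. Rescue would show only that C1q is dispensable with that supplement. He should base his compatibility advice on acute C1q blockade in wild types.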